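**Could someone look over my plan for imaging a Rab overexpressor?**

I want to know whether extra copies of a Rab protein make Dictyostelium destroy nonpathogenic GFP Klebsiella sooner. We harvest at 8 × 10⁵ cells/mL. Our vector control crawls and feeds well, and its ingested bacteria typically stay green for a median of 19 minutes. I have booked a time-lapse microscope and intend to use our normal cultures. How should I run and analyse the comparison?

**Best answer**

The standard choice is to harvest in early exponential growth, and its weakness is that controls can be too quick to beat. When they finish in 3–5 minutes, a real gain is easily missed, and it helps to slow them by growing both lines to 2–5 × 10⁶ cells/mL. Your control already takes 19 minutes, which is within the 15–20 minutes that adjustment would aim for. Go ahead with your normal cultures.

1. Grow both lines to 8 × 10⁵ cells/mL. Seed each at that target divided by 2^(t/d), where t is the growth time and d is its own doubling time. Count again at harvest, because a denser control could flatter the overexpressor.

2. Wash amoebae and bacteria in pH 6 phosphate buffer with 100 mM sorbitol. Let the bacteria settle, then add roughly one amoeba for every three.

3. Record for two hours at 30-second intervals. Take five planes 3 µm apart, so that a bacterium drifting out of focus is not scored as destroyed.

4. Aim for about 30 bacteria per line in each of eight independent experiments, with the vector control present every time.

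5. Time each bacterium from its own engulfment to its loss of fluorescence, and draw Kaplan–Meier curves. Any that are still green when tracking stops go in as censored observations.

6. For each experiment, take the area under each curve (AUC) from 0 to 75 minutes and calculate 100 × control AUC / overexpressor AUC. A value above 100 means quicker destruction. Use experiments as the replicates in your statistics.

Before crediting the Rab protein, confirm that the control kept its usual pace, that the difference does not follow harvest counts, and that phagocytosis and macropinocytosis rates are similar in the two lines.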